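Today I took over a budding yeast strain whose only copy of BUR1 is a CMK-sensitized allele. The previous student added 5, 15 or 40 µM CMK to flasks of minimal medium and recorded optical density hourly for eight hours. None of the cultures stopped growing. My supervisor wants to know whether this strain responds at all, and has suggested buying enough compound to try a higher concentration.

Before buying more, I should change the format. One dose in a flask can lose its grip within roughly a cell cycle, whereas agar can hold sparse cells back for days. I'll spot density-matched threefold dilutions of mutant and parent onto 10 µM CMK and 0.1% DMSO plates. After two to three days at 30°C, drug-dependent failure of the mutant alone means it responds. In flasks, I'll assay substrate phosphorylation at 15 minutes or try fresh doses every 20–30 minutes. Not every lab sees this fading, so I'll also blot through 90 minutes.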